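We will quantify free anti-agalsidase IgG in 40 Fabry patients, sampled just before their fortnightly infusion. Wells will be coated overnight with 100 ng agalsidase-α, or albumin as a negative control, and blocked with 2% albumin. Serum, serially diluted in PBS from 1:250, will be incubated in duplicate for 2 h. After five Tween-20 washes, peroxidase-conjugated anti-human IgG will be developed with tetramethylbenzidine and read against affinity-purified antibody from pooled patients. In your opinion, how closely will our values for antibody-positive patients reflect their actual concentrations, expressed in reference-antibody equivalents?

This is a conventional indirect ELISA, and it should give good estimates of free anti-agalsidase IgG in reference-antibody equivalents. Serial dilution lets each serum be read within the working range of the standard curve, the albumin wells reveal nonspecific binding, and a reference purified from pooled patients should resemble the samples reasonably well.

The main thing that could undo this is infused enzyme remaining in the serum, where it would occupy antibodies and compete with the coated antigen. That would require appreciable drug to be circulating at sampling. Agalsidase has a plasma half-life of roughly an hour or two, and these samples are taken two weeks after the last dose. Even if antibody binding prolongs its survival considerably, little should remain. Any antibody still held in complexes also falls outside the free fraction you intend to measure. Sampling just after an infusion could give much lower readings, but your timing avoids that.

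The straightforward expectation therefore holds. For antibody-positive patients, values should track actual concentrations closely in the stated units, with ordinary ELISA error of roughly 10 to 20%, and somewhat more near the detection limit. Subtract the albumin signal, interpolate the dilutions that fall on the steep part of the standard curve, and average their dilution-corrected values. The results will express binding relative to your pooled reference, which is appropriate for comparing the 40 patients.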